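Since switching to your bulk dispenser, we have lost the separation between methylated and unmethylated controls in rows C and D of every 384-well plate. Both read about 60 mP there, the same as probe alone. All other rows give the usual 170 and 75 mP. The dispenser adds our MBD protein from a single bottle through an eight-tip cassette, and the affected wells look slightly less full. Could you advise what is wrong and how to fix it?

The likeliest cause is a blocked or non-delivering second channel in the cassette. On a 384-well plate, each of the eight tips normally serves two adjacent rows, so tip 2 fills C and D. Probe-only readings and low volumes both indicate that those wells receive little or no protein.

Prime with buffer and watch the eight streams, then work through these causes:

1. The tip may be clogged, giving a weak, crooked or absent stream. Flush with warm water and a cassette-compatible detergent, backflush if the manual permits, and rinse well.
2. The line may be drawing air, which shows as bubbles or an empty tube. Check that its inlet is submerged and its connections are tight, then prime until clear.
3. The tubing may be pinched, worn or poorly tensioned. Reseat the cassette, and replace it if that channel still fails. If a new cassette fails in the same position, contact us for service.

To confirm the repair, dispense dye or fluorescein at your usual volume. Rows C and D should be within about 5% of the others, and a control plate should then return to 170 and 75 mP.

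Meanwhile, you can pipette protein into those rows by hand. Please repeat any samples previously run there. To prevent recurrence, spin the protein solution before loading and flush with water straight after each run.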